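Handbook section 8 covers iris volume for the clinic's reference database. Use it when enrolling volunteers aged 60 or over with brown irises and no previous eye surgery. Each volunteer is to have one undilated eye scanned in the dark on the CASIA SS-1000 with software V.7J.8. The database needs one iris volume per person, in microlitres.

1. Open all 128 slices in the editor, however sharp they look. Automatic outlines omit root and pupil margin tissue, possibly through pigment dimming the borders, and average 7-10% below expert volumes.
2. Extend each outline to the ciliary body junction and pupil margin to recover that tissue.
3. Put the angle recess at the apex and repair stray posterior iris and anterior lens lines, since these also bound the volumes.
4. Recompute. Losses differ widely between eyes, so a standard addition cannot replace editing.
5. Enter only the recomputed iris volume.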